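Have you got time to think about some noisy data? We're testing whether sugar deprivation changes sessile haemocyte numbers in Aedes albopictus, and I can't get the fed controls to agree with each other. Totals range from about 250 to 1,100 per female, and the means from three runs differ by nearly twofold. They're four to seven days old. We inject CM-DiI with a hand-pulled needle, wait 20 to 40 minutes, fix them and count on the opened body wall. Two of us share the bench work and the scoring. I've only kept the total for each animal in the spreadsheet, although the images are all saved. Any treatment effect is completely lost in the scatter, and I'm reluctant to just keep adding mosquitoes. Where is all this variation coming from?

My best bet is inconsistent labelling and scoring, on top of real variation between females. Twofold shifts between runs suggest a dye, operator or rearing effect, which more mosquitoes won't fix.

Start with the saved images. Both of you should blindly recount the same 15 to 20, spanning all runs, by segment. If you disagree, settle on counting rules and use one blinded scorer. Dim cells throughout low-count animals point to labelling, while bare or torn patches point to dissection losses. If your totals include the thorax or first abdominal segment, look for red fibres there, since cut flight muscle takes up CM-DiI and hides nearby cells. If you see them, drop that region from all totals, or in future count it through the dorsal cuticle before dissecting. Plot totals by run and by who injected, if you can reconstruct that.

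Next time, calibrate the injection volume by measuring drops under oil, or borrow a nanolitre injector. Dilute the dye freshly for each small batch, since it precipitates, and stagger injections so every female gets 20 minutes at the same temperature. Add Hoechst to distinguish cells from dye specks. Use a one-day age window and fixed larval density, and record wing length, because age and size can both affect counts.

Pilot this on ten fed females in each of two runs. Then put both treatments in every run, balanced across operators, and analyse with run as a block in a negative binomial model. If totals remain noisy, count a predefined set of undamaged segments and use that variance to set your sample size.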